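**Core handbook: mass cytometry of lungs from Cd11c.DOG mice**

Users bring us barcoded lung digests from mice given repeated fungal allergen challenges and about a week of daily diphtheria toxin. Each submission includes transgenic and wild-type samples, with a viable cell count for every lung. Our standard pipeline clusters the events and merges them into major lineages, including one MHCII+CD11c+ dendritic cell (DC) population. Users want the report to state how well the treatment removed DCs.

Report depletion by subset. In these lungs, CD64+ inflammatory DCs can exceed control numbers by enough to cancel the loss of conventional DCs. The merged population, and even its CD11b+ portion, may then stay level despite effective treatment, whichever instrument counts the cells.

1. Put XCR1, CD11b, Mgl2, CD64 and CD26 in the panel, with plasmacytoid DC and macrophage markers. Clustering needs these to separate populations that move in opposite directions.
2. Confirm that wild-type mice received identical challenges and toxin, because both affect lung cell counts.
3. Annotate macrophages from combinations such as MerTK, CD64 and Siglec-F. Labelling every CD64+ cluster as macrophages would discard the expanding DCs.
4. Keep XCR1+ cDC1s, CD26-high CD11b+ cDC2s and CD26-low CD64+ inflammatory DCs separate, then resolve Mgl2+ cDC2s. This step decides the answer. Take thresholds from inflamed controls, as some inflammatory DCs carry a little Mgl2.
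5. Multiply each cluster's fraction of live single cells by that lung's viable count. Plot numbers and proportions beside the totals, because a proportion can fall merely through another cluster's growth.
6. Calculate 1 − (mean transgenic count / mean wild-type count) for each cluster. The cDC1 and Mgl2+ cDC2 values are the headline results. Negative values mean expansion.
7. Add the count changes across non-overlapping clusters, including unassigned DCs. The sum must equal the change in the merged population, and it shows whether gains have concealed losses.
8. Verify that cDC1s, plasmacytoid DCs and alveolar macrophages all fell. Their persistence suggests failed depletion, whereas interstitial macrophages may be spared.
9. Describe successfully treated mice as having altered DC composition and fewer alveolar macrophages, so that users do not assume the lungs lack DCs.

Support for this pattern is limited to one strain, lung model and time point. Use step 7 to check each submission, particularly with single doses, uninflamed tissue or other drivers.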